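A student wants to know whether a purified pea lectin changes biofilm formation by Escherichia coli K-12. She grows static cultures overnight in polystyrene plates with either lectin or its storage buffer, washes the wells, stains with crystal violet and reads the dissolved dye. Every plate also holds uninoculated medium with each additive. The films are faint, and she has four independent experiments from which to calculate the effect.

Subtracting each treatment's own blank could make an inactive lectin look inhibitory. To see why, build each reading from its sources.

Let b be the staining from medium and plastic, B the untreated biofilm, E the lectin's true effect and I the extra staining it causes in sterile wells. Only a fraction f of I persists in cultures, possibly because cells degrade the protein or compete for plastic, although neither explanation is established.

- Sterile buffer wells read Sb = b.
- Sterile lectin wells read Sp = b + I.
- Buffer cultures read Cb = b + B.
- Lectin cultures read Cp = b + B + E + fI.

Separate blanks give (Cp − Sp) − (Cb − Sb) = E − (1 − f)I, which is too low unless the whole background persists. A common blank, Sb, gives D = Cp − Cb = E + fI. For f between zero and one, E therefore lies between D − I and D, apart from sampling error.

Plot all four readings, confirm that Cb clearly exceeds Sb, and test D across experiments. Report I = Sp − Sb separately. If Sp clearly exceeds Cp, it cannot be the culture's background. If the bounds leave the conclusion open, count viable attached cells.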